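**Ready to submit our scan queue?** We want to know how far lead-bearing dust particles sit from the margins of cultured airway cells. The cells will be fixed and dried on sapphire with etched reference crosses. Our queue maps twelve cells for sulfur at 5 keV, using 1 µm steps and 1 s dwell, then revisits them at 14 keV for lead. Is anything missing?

**Best answer:** Each distance has its two ends measured at different times, with a long irradiation along the way. If observing a specimen also deforms it, that deformation gets written into the distance.

Your margin comes from the first pass and your particles from the second. Fixed, dried cells can shrink under a 5 keV scan, which would draw attached dust away from the recorded margin and suggest transport towards the centre. The crosses would still align perfectly, since they belong to the sapphire. Dose is a plausible cause, being roughly ten times higher at 5 keV than at 15 keV for equal fluence. Findings elsewhere are mixed, however, so you need to check your own cells.

Rewrite the queue so that all twelve 14 keV maps finish before any of those cells sees 5 keV, and save full spectra. Use spare cells to focus and find the shortest useful sulfur dwell, since shrinkage can still occur during that last scan. Photograph every cell before and after. Once the maps are registered, compare the sulfur edge with zinc from the first pass. If they disagree by more than about a beam width, lower the dose or measure from the zinc edge or initial photograph.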